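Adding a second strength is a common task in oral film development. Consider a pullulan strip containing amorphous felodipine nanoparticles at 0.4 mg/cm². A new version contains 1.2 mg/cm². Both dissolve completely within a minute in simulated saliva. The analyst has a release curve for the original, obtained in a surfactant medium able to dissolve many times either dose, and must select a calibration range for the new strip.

Ordinary proportional scaling is the appropriate starting point. A higher loading can reduce the mass released when amorphous particles remain for hours inside a swollen gel, probably because dissolved drug accumulates and precipitates before it escapes. These strips disappear within a minute. Their particles disperse into a medium with ample dissolving capacity, and no persistent gel remains to confine the drug.

The analyst therefore assays the new payload and uses the original released fraction at each time as a provisional estimate. Expected concentration is payload per area multiplied by area and released fraction, divided by medium volume. A 4 cm² strip at 1.2 mg/cm² contains 4.8 mg, so complete release into 500 mL would give 9.6 µg/mL, three times the value for the original strength.

Standards should extend from below the earliest expected sample to about 120% of that maximum. The routine dissolution test then confirms the profile, with undissolved particles removed from samples before assay. The increase in strength gives no reason to screen other matrices.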